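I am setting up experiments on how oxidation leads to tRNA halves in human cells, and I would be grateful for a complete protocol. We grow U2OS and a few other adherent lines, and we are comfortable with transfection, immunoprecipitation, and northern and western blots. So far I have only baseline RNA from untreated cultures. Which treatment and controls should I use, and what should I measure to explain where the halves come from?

Your choice of stressor matters most, and I would use menadione. The antioxidant N-acetylcysteine (NAC) abolishes its effect, whereas cleavage induced by the customary arsenite carries on regardless.

Halves build up when RNases dissociate from their inhibitor RNH1 and oxidation also blocks RTCB, the ligase that probably rejoins nicked tRNAs. Menadione triggers both events. Arsenite triggers only dissociation and yields modest amounts. Hydrogen peroxide only blocks RTCB and yields few or none.

1. Expose U2OS cells to 100 µM menadione for 2 hours and extract RNA. Adding arsenite will not raise the yield.
2. In parallel, include vehicle, 5 mM NAC alone, and menadione with NAC.
3. Run northerns for the 5′ halves of tRNA-Gly-GCC and initiator tRNA-Met. Expect strong induction that is absent with NAC.
4. Reprobe for precursor tRNA-Tyr fragments. These gather when RTCB cannot join the exons, sometimes within 15 minutes.
5. Express angiogenin with a C-terminal His tag for 48 hours, apply the stress, and immunoprecipitate the tag from cytoplasmic lysate. Blot for angiogenin and RNH1. A lower ratio of RNH1 to recovered angiogenin indicates release.
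6. Repeat the rescue with a non-thiol antioxidant, because NAC can react chemically with menadione.
7. Separate the events using 500 µM sodium arsenite, 1 mM peroxide, and both together for 2 hours. The pair should outperform either alone.
8. Knock down or knock out angiogenin before naming it as the enzyme, since related RNases also make halves.
9. Titrate dose and duration in your other lines. Precursor fragments without halves point to RNases that are still inhibited. Modest halves without precursor fragments point to active RTCB.

These expectations come from one line at single doses, and other groups have had mixed outcomes, so use steps 3 and 7 to test them in your hands. Remember also that arsenite's resistance to NAC does not rule out every redox mechanism.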